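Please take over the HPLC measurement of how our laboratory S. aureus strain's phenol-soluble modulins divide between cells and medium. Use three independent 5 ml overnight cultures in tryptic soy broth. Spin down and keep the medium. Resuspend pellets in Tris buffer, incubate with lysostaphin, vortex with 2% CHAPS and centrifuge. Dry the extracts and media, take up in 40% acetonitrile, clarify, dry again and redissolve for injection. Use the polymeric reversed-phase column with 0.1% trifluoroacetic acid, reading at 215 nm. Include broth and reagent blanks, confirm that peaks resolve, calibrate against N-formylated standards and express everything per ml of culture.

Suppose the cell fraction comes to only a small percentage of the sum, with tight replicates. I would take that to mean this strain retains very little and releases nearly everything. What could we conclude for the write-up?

Let's follow the peptides through each tube, because a percentage only describes the culture if both fractions are recovered comparably. Modulins in the medium start out already released. Those on or in cells must survive lysis, dissolve in CHAPS and stay in the supernatant before we can count them.

Several worries are already covered. Broth components and CHAPS absorb at 215 nm, but the blanks and resolution check address that. Formylated standards suit the main forms we expect, and expressing both fractions per ml of culture puts them on the same footing. Lysostaphin should also open an ordinary laboratory strain well.

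Opening cells does not necessarily dissolve these peptides, however. They are strongly amphipathic, bind membranes, and in some cases assemble into amyloid-like fibrils. CHAPS is mild, so it may free membrane-bound peptide while leaving aggregates with the debris we discard. The 40% acetonitrile clarification offers another exit, since precipitating cell protein can carry modulins down, and proteases could remove more during lysis. These losses fall mainly on the cell fraction, producing exactly the result we would read as release. Tight replicates cannot exclude a consistent loss, and directly injected standards never experience it.

Could the small number still be true? Certainly, because S. aureus has a dedicated exporter for these peptides. But as a rough illustration, a measured 3% becomes about 24% if we recover only a tenth from cells and everything from medium. Nothing here distinguishes those cases.

For now, we could conclude only that little CHAPS-extractable modulin was recovered from cells. I am fairly sure underestimation is a real risk, though unsure of its size, so I would add two checks before claiming nearly complete release. First, extract the debris and clarification pellets with hexafluoroisopropanol, then dry, redissolve and measure them. Second, spike standards into parallel cell pellets before lysis, and into medium, to measure handling losses. If the residues hold little and recoveries are good and comparable, your reading stands for these overnight cultures.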